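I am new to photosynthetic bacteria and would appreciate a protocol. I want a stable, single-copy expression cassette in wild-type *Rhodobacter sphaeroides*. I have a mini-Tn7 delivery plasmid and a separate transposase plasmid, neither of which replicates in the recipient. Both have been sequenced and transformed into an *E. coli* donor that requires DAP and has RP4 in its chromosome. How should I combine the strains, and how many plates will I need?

Your recipient is wild-type *Rhodobacter*, and its only transposase would come from a plasmid that cannot persist. Under those conditions, a standard triparental mating may produce nothing.

Although RP4 is already in your donors, bring in a separate DAP-auxotrophic helper with pEVS104. Nobody knows why this helps. Begin with washed OD600 3 suspensions, using 1 mL recipient, 400 µL helper, 400 µL transposon donor and 200 µL transposase donor. Spin them down and mate on antibiotic-free agar with DAP at 30°C, testing four hours and overnight. Select on DAP-free Sistrom's medium.

For substantially better recovery, first establish constitutive tnsABCD in the recipient on a replicating pBBR1 vector. Maintain selection while growing that strain, then mate in the transposon. A day of unselected growth afterward should cure about a third of the cells, which you identify by patching.

Expected colonies equal insertion frequency times recipients plated. Until you have measured resistant CFU per viable recipient, run several matings and plate all of each. Verify candidates by junction PCR.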